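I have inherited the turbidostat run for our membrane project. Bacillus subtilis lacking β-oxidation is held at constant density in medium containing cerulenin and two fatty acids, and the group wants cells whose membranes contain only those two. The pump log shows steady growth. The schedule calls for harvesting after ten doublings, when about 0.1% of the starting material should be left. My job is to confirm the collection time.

That 0.1% counts only inherited chains and assumes synthesis stopped instantly and completely. My pump log cannot verify that. In batch culture, clearance and adaptation can take five to eight 1:20 passages, or 22–35 doublings. That guidance has narrow support, so I need to measure this vessel directly. Every four or so doublings, I will run fatty acid methyl esters by GC/MS and inoculate a cerulenin control without fatty acids, where growth would reveal a failed block. I will collect once native chains fall below our tolerance.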